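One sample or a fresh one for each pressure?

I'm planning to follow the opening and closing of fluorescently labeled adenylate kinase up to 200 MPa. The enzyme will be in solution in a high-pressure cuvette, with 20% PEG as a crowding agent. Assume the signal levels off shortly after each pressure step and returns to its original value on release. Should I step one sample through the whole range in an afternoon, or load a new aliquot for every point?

One sample will do. The route to pressure can be decisive for crystals of a switching protein in concentrated PEG. Certain H-Ras crystals, for example, lose diffraction on a continuous ramp but retain it after an overnight stop at lower pressure. Your enzyme is in solution, where there is no crystal order to destroy, and its signal is reversible. Ordinary equilibration is enough. Step a single aliquot through the range, record each spectrum once the temperature and signal are steady, and finish with an ambient reading to confirm recovery.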